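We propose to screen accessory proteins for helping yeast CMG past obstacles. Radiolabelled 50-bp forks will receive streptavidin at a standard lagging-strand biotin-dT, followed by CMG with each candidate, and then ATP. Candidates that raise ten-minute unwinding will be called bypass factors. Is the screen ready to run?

Review: The score depends on a step preceding the one of interest, so failures there will masquerade as lost activity. Similarly, antibody staining shows the copper pump ATP7A mainly when it gathers in the Golgi, making dispersed protein seem absent.

Here the prerequisite is loading. Pre-bound roadblocks can halve unwinding on this fork, apparently by impeding loading, so a mere loading aid could be named a bypass factor.

Please load CMG onto bare forks with 0.1 mM ATPγS for two hours at 37°C, add the roadblock and candidate, and then start with 2.5 mM ATP plus free biotin and single-stranded competitor to stop further loading, counting only gains beyond those the candidate gives on roadblock-free forks. Substitute traptavidin, since streptavidin leaves this attachment unaided in duplex DNA. Verify retention on the duplex with a helicase-free biotin challenge under assay conditions.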